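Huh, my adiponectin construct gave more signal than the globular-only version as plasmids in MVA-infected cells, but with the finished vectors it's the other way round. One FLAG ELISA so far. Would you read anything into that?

Not much yet. Differences in transfection efficiency or virus titre can easily flip a ranking, and FLAG accessibility may differ between the two forms.

Repeat with three independent infections at matched MOI, using stocks titrated side by side. Read several dilutions in the ELISA, and run supernatants and lysates on a reducing blot. That will also show whether the larger fusion is being retained or cleaved.

If the reversal holds, check the adiponectin virus by PCR for parental virus or deletions. Also search the added sequence for vaccinia early terminators (T5NT), which can reduce expression from the virus while going unnoticed in plasmid tests. If those are clean, consider adiponectin's collagen domain. Collagen-containing surfactant protein D fusions can express well from plasmids but poorly from the vaccinia genome, though this is untested for adiponectin or MVA.

Compare activity from the finished vectors before dropping either construct, since a smaller amount of well-assembled multimer may still work better.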